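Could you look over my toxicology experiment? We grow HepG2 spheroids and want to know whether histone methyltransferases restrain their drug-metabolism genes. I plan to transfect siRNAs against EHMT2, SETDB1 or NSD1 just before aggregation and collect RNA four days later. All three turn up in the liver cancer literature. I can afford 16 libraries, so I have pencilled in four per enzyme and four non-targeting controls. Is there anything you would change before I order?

I would hold the NSD1 order. Its transcript is almost missing from HepG2, at around 1% of TBP or below, so those four libraries would probably buy you off-target hits and noise. Knockout effects have been published, but why they appear is unresolved. Let your own cells decide.

First, look up all three genes and TBP in two independent control datasets. Calculate parts per million as 1,000,000 × gene value ÷ protein-coding total, and flag anything under roughly 1.

Second, and most important, test your spheroids by RT-qPCR and western blot beside cells known to make each enzyme. Include a reaction without reverse transcriptase and inspect the raw Ct values. If a correctly sized NSD1 band appears, try a pilot knockdown and keep the arm if the band goes away.

Third, if only EHMT2 and SETDB1 pass, run four replicates each of control, both singles and the double, holding total siRNA constant.

Finally, verify depletion at day four and blot H3K9 methylation against total H3 before sequencing. Confirm interesting metabolic genes with separate siRNAs.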